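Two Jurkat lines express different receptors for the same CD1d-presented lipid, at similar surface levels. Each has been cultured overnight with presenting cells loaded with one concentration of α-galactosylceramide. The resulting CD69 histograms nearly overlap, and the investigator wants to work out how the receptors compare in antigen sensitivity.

As a simple model, let background-subtracted CD69 equal M × (1 − exp(−kt)), where M is the plateau, t is time, and k depends on receptor and dose. At large t, both lines approach M, so overnight overlap cannot establish equal sensitivity. At small t, CD69 approximates Mkt and therefore tracks signalling rate. Hence, measure early, at about 4 hours. Titrate the lipid and calculate the gap as the weaker receptor's dose divided by the stronger's at matching CD69. That timing is only lightly tested, so confirm that the stronger response is still rising then.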